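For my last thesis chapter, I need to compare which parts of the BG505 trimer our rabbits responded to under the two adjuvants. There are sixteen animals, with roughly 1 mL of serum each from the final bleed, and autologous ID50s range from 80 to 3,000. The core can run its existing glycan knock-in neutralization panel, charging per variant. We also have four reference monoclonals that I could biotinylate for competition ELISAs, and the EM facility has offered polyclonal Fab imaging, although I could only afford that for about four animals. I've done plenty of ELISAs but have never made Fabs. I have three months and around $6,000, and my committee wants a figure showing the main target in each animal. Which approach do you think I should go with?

I'd make the neutralization panel your main approach, support it with competition ELISAs on all sixteen rabbits, and treat EM as optional. Four imaged animals can't give your committee a call for each rabbit, and competition alone doesn't tell you which antibodies neutralize.

First, check that the panel covers the 241/289 glycan hole and C3/465, the usual autologous targets in BG505 rabbits, and ideally V1. Ask for separate 241, 289 and 465 knock-ins, N339A and a mutant at C3 residues 357 to 360. Get a quote for those variants plus the matched parent, aiming to spend about $3,500, and add others only for unresolved animals. Heat-inactivate at 56°C for 30 to 60 minutes, then set aside roughly 400 µL for neutralization and 150 µL for ELISAs, confirming the core's needs first.

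Define a hit beforehand as at least a threefold ID50 drop against the parent in the same run. With a 1:20 starting dilution, sera near 80 barely have room to show that, so allow for mixed and unresolved calls.

The 289 knock-in (P291S) can also block neighboring C3/V4 antibodies, so leave that hit alone unresolved. A 241 hit without C3 hits supports the hole. Call a 357 to 360 hit "C3-region", favoring C3/465 if 465 also hits while 241 and 289 don't, or C3/V4 if N339A hits. These overlapping sites may not separate cleanly.

Meanwhile, run the ELISAs on captured trimer, since direct coating can distort it. Titrate serum threefold from 1:20, add each biotinylated monoclonal at about its EC70, and include naive serum and unlabeled self-competition controls. Try to include a base binder, because the base often dominates binding responses to soluble trimers and is invisible to neutralization. If your committee means the main binding target, make these ELISAs the lead experiment, so ask them this week.

EM is worth the remaining money if one or two strong neutralizers stay unexplained. Decide by week six, ask the facility to make the Fabs, and check that your leftover volume is enough. If digestion falls to you, practice on commercial rabbit IgG.

For the figure, use a heatmap with one row per rabbit, grouped by adjuvant, showing ID50 fold drops, competition and your final call. With sixteen animals, keep the adjuvant comparison mostly descriptive.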